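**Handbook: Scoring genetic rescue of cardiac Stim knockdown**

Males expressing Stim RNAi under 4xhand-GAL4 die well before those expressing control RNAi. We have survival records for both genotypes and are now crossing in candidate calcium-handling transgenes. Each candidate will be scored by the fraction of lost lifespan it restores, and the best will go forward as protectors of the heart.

Establish a new baseline first. Stim or Orai knockdown with this driver also damages wings, probably because hand is expressed in the wing hearts. The apparent cardiac deficit grows roughly 2.5-fold, so a transgene that merely repairs wings could rank highest.

1. **Record wing damage on eclosion day, then cut both wings off every fly under brief CO₂.** Include control, knockdown and rescue genotypes so that all share the same handling.
2. **Follow at least three independent cohorts of about 30 per genotype.** Replication reveals variability. Keep up to ten per vial at 25 °C, scoring and transferring every three days.
3. **Use wingless Kaplan–Meier medians.** The fraction restored is (rescue − knockdown) / (control − knockdown). The old records would inflate the denominator.
4. **Keep winged groups alongside.** The inflation estimate rests on limited evidence in males, so measure it in your own stocks.
5. **Confirm hits with tinC-GAL4 and contractility measurements.** That driver spares the wings, and clipping alone cannot exclude rescue in other tissues.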